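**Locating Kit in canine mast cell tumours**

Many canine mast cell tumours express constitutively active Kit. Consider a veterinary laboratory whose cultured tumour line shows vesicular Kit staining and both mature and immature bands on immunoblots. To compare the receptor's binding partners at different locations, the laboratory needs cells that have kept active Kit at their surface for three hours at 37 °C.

Apply 50 µM Pitstop 2 and 1 µg/mL filipin together for the whole incubation. Clathrin inhibition alone appears to redirect active Kit into filipin-sensitive uptake and degradation, leaving less receptor to analyse within three hours.

Compare the combination with vehicle and each single drug. Proceed only if Kit stains at the plasma membrane and its mature band, near 160 kDa, is preserved relative to vehicle after correction for loading. This check is essential in dog cells, because rescue rests on qualitative observations in one mouse line and experience elsewhere is mixed.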